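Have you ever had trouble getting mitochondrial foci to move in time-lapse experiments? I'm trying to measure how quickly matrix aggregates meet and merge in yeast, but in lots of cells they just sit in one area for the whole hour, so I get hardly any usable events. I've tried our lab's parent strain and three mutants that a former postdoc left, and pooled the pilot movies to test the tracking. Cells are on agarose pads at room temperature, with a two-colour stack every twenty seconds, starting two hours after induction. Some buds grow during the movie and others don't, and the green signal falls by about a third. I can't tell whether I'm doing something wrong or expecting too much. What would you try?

I'd check cell health first, because stalled buds suggest that the pad or the light is stopping some cells. Matrix aggregates can also stay confined in healthy cells, so mergers may really be rare.

Start with the parent alone. Make pads in fresh complete medium, use log-phase cells sparsely, limit drying, and image at 30 °C. On one pad, film some fields as usual and take only first and last brightfield images of distant ones. If only the filmed cells stall, light is the problem, as the fading hints. Halve the excitation, use fewer slices, and take stacks every minute. If both stall, suspect drying or poor oxygen supply, and switch to concanavalin A coated dishes with liquid medium.

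Next, split your existing movies by strain and bud growth. Pooling could hide a mutant with immobile foci, and inherited strains need their genotypes confirmed. Stationary foci within moving mitochondria in growing cells suggest real confinement. Matrix aggregates diffuse slowly and seem to meet largely through fission and fusion, so mutants lacking both may give few mergers. If one strain is dnm1Δ, check whether its foci sit in mitochondrial nets, which can hold them in one area.

You may also be starting after most mergers have happened. Try filming from 30 minutes after induction, when foci should be smaller and more numerous. Report mergers per cell-hour, including cells with none, and require merged foci to stay together for several frames with roughly summed intensity. If events remain scarce, count foci and measure their brightness in snapshots across induction.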